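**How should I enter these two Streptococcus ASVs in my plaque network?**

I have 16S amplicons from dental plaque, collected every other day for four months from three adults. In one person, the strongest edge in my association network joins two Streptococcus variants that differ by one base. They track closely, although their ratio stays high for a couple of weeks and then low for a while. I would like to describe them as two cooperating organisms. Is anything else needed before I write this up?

**Best answer**

Yes, find out whether one genome contains both. Your ratio is autocorrelated, but that can happen even if every cell carries both variants. Imagine one strain with copies at 3:1 and another at 2:2. As they trade places, the read ratio drifts. Splitting would then invent an organism and its partnership. A flat ratio would settle nothing either, since separate species can move in lockstep.

Confirm the correlation in raw counts as well as relative abundances, and classify both ASVs with a curated oral reference. Next, BLAST them against whole genomes of the assigned species and their relatives, recording full-length hits by locus. Databases with one 16S per species hide the copies you need.

Exact hits at different loci of one genome justify merging, with a note that several strains may contribute. Compare read and copy ratios, and check whether either ASV ever thrives alone. Even then, only this person's isolates could confirm the arrangement.

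If no genome has both, present the network both ways. Drafts often collapse rRNA copies, and your strain may be unsequenced.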